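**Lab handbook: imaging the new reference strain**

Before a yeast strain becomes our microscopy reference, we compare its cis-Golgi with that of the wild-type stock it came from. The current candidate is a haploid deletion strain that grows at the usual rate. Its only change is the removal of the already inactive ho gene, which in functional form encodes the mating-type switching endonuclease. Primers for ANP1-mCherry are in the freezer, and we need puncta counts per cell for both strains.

1. Check what the deletion affects. Defects in trafficking, glycosylation or the wall can make Anp1 hard to tag or deplete it from the Golgi, even when growth is normal. Removing an inactive ho gene touches none of these processes.
2. Tag ANP1 in both strains and verify by PCR. The standard marker is suitable because its pathway is intact.
3. Image log-phase cells with matched settings, so that detection is comparable.
4. Count the puncta as cis cisternae, since both strains should retain Anp1 equally well.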